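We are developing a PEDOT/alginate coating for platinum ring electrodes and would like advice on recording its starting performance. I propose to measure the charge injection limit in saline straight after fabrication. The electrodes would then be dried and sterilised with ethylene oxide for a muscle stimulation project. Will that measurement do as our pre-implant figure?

Measure again after sterilisation, aeration and 24 hours in buffered saline. Drying and ethylene oxide processing leave PEDOT/PVA-taurine on platinum rings with a lower injection limit, although storage capacity initially appears intact, so your alginate coating needs checking.

Use the same phase width both times, with balanced biphasic pulses. Raise the current until the final cathodic voltage, with access voltage subtracted, reaches −0.6 V against Ag/AgCl, then calculate current × phase width ÷ geometric area. Record the sterilised, rehydrated result as your pre-implant figure.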